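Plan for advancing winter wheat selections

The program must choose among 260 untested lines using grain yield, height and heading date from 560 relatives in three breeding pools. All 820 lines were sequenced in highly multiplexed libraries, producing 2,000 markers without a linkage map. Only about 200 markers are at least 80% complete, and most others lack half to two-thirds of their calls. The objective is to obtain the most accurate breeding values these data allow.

Nine markers in ten exceed the roughly 20% missingness up to which mean filling is usually adequate. Discarding them would probably lose information, while filling them with means would draw lines toward the panel average. With gaps this extensive, multivariate imputation tends to recover calls worst while offering its greatest predictive advantage. We will therefore select the procedure by trait prediction.

1. We will retain markers with up to 70% missing and combine all 820 lines, withholding phenotypes from imputation.
2. A mean-filled matrix will serve as both the baseline and the starting point for random forest regression. Proceeding from least to most missing, we will fit 100 trees to each marker's observed calls, with the other markers as predictors, and update its gaps without rounding.
3. Each pass will end with calculation of sum((new − old)²)/sum(new²). The first rise ends the run, and the matrix from before that pass is saved. The maximum is ten passes.
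4. If computing time is prohibitive, we will substitute expectation maximization or nearest neighbors across markers. The latter recovers calls poorly when markers have no partner with r² of at least 0.5.
5. On a separate masked copy, we will report R² = 1 − sum((true − imputed)²)/sum((true − mean)²) per marker. Even a median around zero will not eliminate a method, because individually faint signals may improve relationships estimated across the genome.
6. Every matrix, including the baseline and one restricted to the 200 fullest markers, will enter GBLUP with identical, repeated cross-validation folds. Correlation with withheld phenotypes will determine the choice for each trait. We will examine each pool separately, since structure can exaggerate overall accuracy.
7. The selected models will be refitted on all 560 tested lines to rank the candidates.

The supporting evidence is limited and rests mostly on randomly simulated gaps, so step 6 may reveal no benefit here. Successful prediction will not validate individual imputed calls. Should a reliable map become available, we will add haplotype-based imputation, which would probably do better.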